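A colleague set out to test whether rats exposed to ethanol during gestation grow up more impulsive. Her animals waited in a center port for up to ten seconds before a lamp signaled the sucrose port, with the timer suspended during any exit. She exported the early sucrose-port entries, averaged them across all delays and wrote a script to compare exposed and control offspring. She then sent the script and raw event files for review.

This script tests only completed premature responses, so a null result would not show that impulse control is intact. Rats back out and quickly return before the lamp several times as often as they enter a reward port early, and an exposure effect may be clearest in those aborted attempts. Extract them from the center-port records, excluding flicker and long absences while blind to treatment. Calculate each rat's events per trial for both response types, and give them equal standing. Separate long delays from short ones, because pooling can bury a difference.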